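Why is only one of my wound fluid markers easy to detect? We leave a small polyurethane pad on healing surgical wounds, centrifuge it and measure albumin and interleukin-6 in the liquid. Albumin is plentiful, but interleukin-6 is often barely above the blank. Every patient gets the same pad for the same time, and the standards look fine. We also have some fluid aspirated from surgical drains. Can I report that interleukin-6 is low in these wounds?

Your readings arise after fluid soaks into a pad and is spun out, leaving behind whatever the pad retains. Retention varies by protein, so neither plentiful albumin nor identical pads guarantees interleukin-6 recovery.

Before reporting, split several aspirated samples among your pad, alternative materials and a control without absorbent. Match contact times, spin identically and assay matched aliquots together. For each marker, calculate percentage recovery as 100 × pad concentration / control concentration. Choose a material giving high, consistent recovery at low and high concentrations, even if that means a different pad for each marker.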